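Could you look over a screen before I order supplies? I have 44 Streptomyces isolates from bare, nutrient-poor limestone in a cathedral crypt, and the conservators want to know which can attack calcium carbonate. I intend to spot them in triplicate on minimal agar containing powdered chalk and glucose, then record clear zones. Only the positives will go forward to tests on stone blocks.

Make your main plate minimal agar with 2 g/l CaCO₃ and no added sugar, and pair it with the same agar containing 5 g/l glucose. Although sugar can supply acid, it can suppress clearing by cave Streptomyces on minimal medium, so your design might discard most dissolvers. Spot every isolate on both, keep uninoculated controls, and score growth and halos separately after four weeks at 28°C. Advance anything that clears either. Crypt strains may behave differently, so check by comparing how many clear only without glucose and only with it.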